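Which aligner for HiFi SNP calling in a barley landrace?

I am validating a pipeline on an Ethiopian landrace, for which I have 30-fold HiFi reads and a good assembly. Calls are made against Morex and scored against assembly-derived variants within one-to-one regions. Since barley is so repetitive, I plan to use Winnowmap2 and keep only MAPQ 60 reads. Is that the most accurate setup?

Best answer: Make minimap2 your starting point. The two aligners perform alike in humans, but expect lower small-variant F1 from Winnowmap2 in a plant that differs structurally from its reference.

Your landrace probably contains many segments that Morex lacks. Their reads cannot be placed correctly, yet one related repeat may fit much better than any other. They can therefore earn MAPQ 60 inside your scoring regions and leave clusters of false SNPs. In bad cases, about half the calls are wrong.

Your assembly lets you check:

1. Simulate reads from it at roughly 10-fold and 30-fold coverage, recording their source coordinates.
2. Make a second set containing only reads with over half their bases from one-to-one regions.
3. Align, call and score both sets identically.

If filtering restores precision and stops it falling with depth, mismapping is responsible. Recall may drop somewhat. You could then try a closer reference, benchmarking again to see whether it helps.

Run both aligners, too. Evidence for the ranking is thin, and truth sets built with minimap2 may flatter it.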